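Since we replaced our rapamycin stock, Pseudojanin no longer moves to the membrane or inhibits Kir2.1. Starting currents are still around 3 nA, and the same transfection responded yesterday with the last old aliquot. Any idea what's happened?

The new rapamycin stock is most likely inactive or much weaker than you think. The same transfection responded yesterday, and losing translocation as well as inhibition puts the failure at the recruitment step.

My first suspect is how it was made up. Check the vial's mass, solvent and dilution: 1 mg in 1.09 ml of DMSO gives 1 mM, and a 1:1000 dilution gives the usual 1 µM. The powder can be a nearly invisible film or sit in the cap, so spin the vial down and dissolve it in place. Rapamycin also dissolves very poorly in water, so a concentrated aqueous intermediate can lose most of it. Add the DMSO stock directly to the final bath volume while mixing, shortly before use. If all that was right, the material may have degraded through wet DMSO or poor storage, or the vial may be bad.

The quickest test is to image one dish and pipette freshly diluted rapamycin straight in to give 1 µM. You should see translocation within about a minute. If that works, the stock is usable and the trouble lies in the working solution or its delivery, such as loss to tubing, so make it fresh and use a short, clean line. If nothing happens, go to 5 to 10 µM. A response only then suggests a weak stock, which I'd replace rather than compensate for.

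If neither works, add 1 µM from a neighboring lab's proven stock to that same dish. Translocation then confirms that yours is at fault. Should that fail too, retransfect with both Pseudojanin and the FRB anchor, since the cells are now a day older.

Make the replacement from a new vial in anhydrous DMSO, or buy it ready dissolved, and keep single-use aliquots dark at −20 or −80 °C. Use a fresh coverslip for each recording and rinse the chamber and lines with ethanol, then water, because rapamycin lingers and recruitment is effectively irreversible.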